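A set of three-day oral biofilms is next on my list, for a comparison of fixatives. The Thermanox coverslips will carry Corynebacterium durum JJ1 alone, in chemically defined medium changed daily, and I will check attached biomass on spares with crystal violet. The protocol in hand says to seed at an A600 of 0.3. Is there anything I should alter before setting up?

A dense inoculum on Thermanox gives me pause, because heavier seeding can reduce or prevent biofilm when Porphyromonas gingivalis ATCC 33277 grows alone on it. For that organism I would begin at 0.01.

My coverslips will carry C. durum, however, and it forms a three-day biofilm from 0.3 in defined medium with daily changes. I have no reason to borrow another species' density or add a comparison. I will seed at 0.3, change the medium each day and collect the coverslips on day three, as written.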